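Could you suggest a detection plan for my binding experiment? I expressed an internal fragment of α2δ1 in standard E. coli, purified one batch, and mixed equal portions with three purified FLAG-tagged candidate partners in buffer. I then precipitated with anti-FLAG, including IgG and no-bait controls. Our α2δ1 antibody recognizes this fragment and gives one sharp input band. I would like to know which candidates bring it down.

A single antibody can mislead when partners bind differently modified pools, as may happen with glycosylated α2δ1 from tissue. That calls for α2 N-terminal and δ1 probes. Your fragment comes from one unglycosylated bacterial preparation, so every candidate receives the same form, and your existing antibody is sufficient.

Run equal fractions of the reduced eluates beside input and both controls. Probe for the fragment, confirm bait recovery with anti-FLAG, and quantify unsaturated bands. Score binding when the signal reproducibly exceeds the controls. A blank lane with good bait recovery means no detectable binding under these conditions.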